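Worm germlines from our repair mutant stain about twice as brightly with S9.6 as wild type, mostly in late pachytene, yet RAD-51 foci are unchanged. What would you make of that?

I wouldn't call it R-loop accumulation yet, because S9.6 also binds double-stranded RNA, and late pachytene is very transcriptionally active. Compare mock, RNase H and RNase III plus T1 treated gonads, measuring nuclear signal outside the nucleolus with identical imaging settings.

If the increase is RNase H-sensitive, the simplest reading is extra hybrids that cause few additional breaks. However, meiotic RAD-51 foci could mask a small increase, or your mutant might load RAD-51 poorly. Scoring foci zone by zone in a spo-11 background addresses the first possibility, and checking foci after irradiation addresses the second.

Damaged nuclei may also be removed by apoptosis at this stage, so count corpses with CED-1::GFP or acridine orange. Use age-matched adults, ideally with both genotypes on one slide. If staining remains ambiguous, DRIP-qPCR provides a useful cross-check.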